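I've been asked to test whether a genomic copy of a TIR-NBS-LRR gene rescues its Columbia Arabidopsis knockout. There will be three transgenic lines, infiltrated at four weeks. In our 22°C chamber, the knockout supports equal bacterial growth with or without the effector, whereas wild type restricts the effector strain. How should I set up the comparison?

Judging one gene by overall resistance makes me wonder whether something else could supply that resistance. That can happen with RPS4, whose Columbia knockout may stay resistant at 22°C, partly through SNC1, and succumb at 24°C. Labs' findings vary, so an RPS4 null result needs checking across temperatures.

But concealment requires a second defence that works when the first is gone. My knockout has no protection left in this very chamber, so nothing is covering for it.

I'll stay at 22°C and infiltrate wild type, knockout and the three lines with effector and empty-vector bacteria at 5×10⁴ CFU/mL. I'll count on days 0, 2 and 4, and score restored protection as rescue.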